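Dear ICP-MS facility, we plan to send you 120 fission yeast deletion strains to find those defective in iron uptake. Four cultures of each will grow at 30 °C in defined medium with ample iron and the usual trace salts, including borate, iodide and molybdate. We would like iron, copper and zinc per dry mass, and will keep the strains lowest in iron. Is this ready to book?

Your selection judges a supply route by the stock of something that cells regulate. An organism may hold an essential nutrient steady despite a damaged importer, while elements it has less reason to control drift. With ample iron available, your uptake mutants could therefore look normal and be discarded.

This can happen in budding yeast. Deleting the uptake genes FET3 or FTR1 can leave iron, copper, cobalt, manganese and zinc statistically unchanged while molybdenum rises by 20–100%, for unknown reasons. Evidence for that profile is narrow, and other labs do find low iron or copper in uptake-impaired strains. For your species it is only a suspicion.

Please send a pilot first, with wild type, iron-limited wild type and a known uptake mutant, using your intended harvest time and washes. We will add Mo to a wider element panel and check that it is quantifiable. If it rises in both test groups, select strains with high Mo, low Fe or low Cu. Treat high Mo as possible iron deficiency even when iron is normal, then test growth under iron chelation and check for a mitochondrial defect.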